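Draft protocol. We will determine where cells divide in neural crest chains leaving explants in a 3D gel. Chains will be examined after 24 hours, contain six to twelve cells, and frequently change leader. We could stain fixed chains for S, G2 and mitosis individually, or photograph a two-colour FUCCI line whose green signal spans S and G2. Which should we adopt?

Comments. The second option lets one signal speak for a mixed population. Whatever the commoner members do then governs the result, and a marked change in the others is muted. Mean particle size in a drug suspension can similarly stay steady while sparse needles grow, probably at the expense of dissolving fine particles.

Here, plentiful S cells could conceal where the G2 cells gather, and you might overlook a division zone at the front. In invading cancer strands, cells can make DNA at the rear and shift forward during G2, so the leaders can divide most although they incorporate EdU least often. Other groups' results are mixed, and neural crest may differ. Take the first option, which lets you find out.

1. At each rank, score EdU for S, phospho-histone H3 for mitosis, and cytoplasmic cyclin B1 without phospho-histone H3 for G2.
2. Inspect G2/S alongside the raw fractions. Stationary cells with uniform phase durations should give a flat ratio.
3. If it rises tipward, fix directly after EdU pulses of 15 to 120 minutes, and ask whether the older, EdU-negative G2 cells are furthest forward.
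4. Verify any frontal excess by counting live divisions per cell-hour.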